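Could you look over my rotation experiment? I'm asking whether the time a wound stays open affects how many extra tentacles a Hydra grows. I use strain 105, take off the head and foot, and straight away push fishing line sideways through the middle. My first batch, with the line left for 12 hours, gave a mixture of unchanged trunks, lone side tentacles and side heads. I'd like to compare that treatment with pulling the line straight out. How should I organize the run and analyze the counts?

Your two-group comparison is suitable as it stands. I would hesitate if the animals were AEP or derived from it, since that background mounts a Wnt response to impalement without making ectopic heads. Both groups could then score zero and suggest that duration is irrelevant. You have 105, which responds, as your own batch confirms. Your wounds are also lateral, so the second amputation needed to release an aboral wound from oral inhibition does not apply.

1. Estimate the response frequency and spread from your first batch, and use them to decide how many animals you need.
2. Select similarly sized polyps on one feeding schedule, and randomize them between treatments.
3. Cut away both ends of each animal just before piercing it, using the same line diameter and position throughout.
4. Pull the line out immediately in one group and after 12 hours in the other.
5. Include the routine controls. Intact polyps impaled for 12 hours are the negative control. Trimmed, impaled Basel is the standard positive control if you keep it, although your 12-hour group will itself show that the assay is working.
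6. Let the animals recover in separate wells under identical conditions.
7. On the fourth day after injury, have someone unaware of the treatments count the ectopic tentacles on each animal. Note complete heads and deaths separately.
8. Repeat with fresh batches. Plot every count, zeros included, and compare treatments with a permutation test that shuffles labels within each batch. Report the difference in mean count and the fraction responding.

You should see fewer ectopic tentacles after immediate withdrawal. Because both groups share a responsive strain and the same amputations, you can attribute that difference to how long the line stayed in.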